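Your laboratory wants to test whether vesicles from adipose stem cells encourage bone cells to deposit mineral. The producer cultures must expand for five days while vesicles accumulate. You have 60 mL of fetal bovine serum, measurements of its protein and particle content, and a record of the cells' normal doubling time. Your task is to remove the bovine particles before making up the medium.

1. Why is 100 kDa ultrafiltration a poor starting point?

It removes nearly nine-tenths of the protein, including growth factors, and can slow expansion at either 5% or 10% serum.

2. What should you do instead?

Add 15 mL of sterile 50% w/v polyethylene glycol 6000 and refrigerate overnight at 4°C. Pellet at 1,500 × g for 30 minutes, then use the sterile-filtered supernatant at 5%. Particle removal is similar, and about half the protein remains.

3. How should you check this lightly tested recipe?

Compare five-day cell numbers with untreated-serum cultures, because stalled cells can remain viable.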